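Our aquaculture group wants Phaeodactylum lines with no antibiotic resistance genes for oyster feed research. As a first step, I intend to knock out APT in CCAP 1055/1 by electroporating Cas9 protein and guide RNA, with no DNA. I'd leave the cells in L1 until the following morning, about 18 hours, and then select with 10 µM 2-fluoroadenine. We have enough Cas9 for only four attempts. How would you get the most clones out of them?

Most people would start with half-salt L1 plus the drug, and then raise the Cas9 dose when hardly anything grew. That could use up your protein while the plates went on costing you nearly every colony.

Make your selection agar with 10 µM 2-fluoroadenine and 5 µg/ml adenine from the first attempt. You will get far more resistant colonies. It looks like an odd ingredient, given that you are removing the enzyme that salvages adenine and that this dose holds back normal cells. The reason it helps is unsettled, but you don't need that answer to use it.

Recover each electroporation in 10 ml of L1 without selection for your planned 18 hours. Spread the cells on the supplemented agar, with a no-guide sample on plates of its own. Give them roughly two weeks at 18 °C under a 16-hour day.

Then amplify and sequence each APT allele separately. Take forward the clones with two confirmed disruptions, and go on growing the wild-type parent for your feed comparisons in ordinary medium without adenine.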